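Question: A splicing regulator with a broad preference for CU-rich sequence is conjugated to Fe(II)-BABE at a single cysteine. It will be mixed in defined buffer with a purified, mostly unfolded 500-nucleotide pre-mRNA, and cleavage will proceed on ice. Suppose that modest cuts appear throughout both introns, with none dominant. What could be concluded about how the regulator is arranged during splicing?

Model answer: The experiment gives a weakly selective molecule sole access to a long target. In any such assay, the signal includes places where binding is merely possible, since sites that other molecules would normally fill are vacant.

Here the vacancies are incidental CU-rich stretches, each of which can draw the conjugate and be cut. The map is therefore liable to overstate how widely the regulator binds. It would not establish that the protein coats the introns during splicing, or that it lacks a preferred site.

A clearer map may come from adding dilute nuclear extract, despite its radical scavengers. The probable reason is that extract proteins compete for the incidental sites, although the benefit rests on slight, qualitative evidence.

The experiment should be repeated with and without 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate, using 0.1 µM RNA and about 1 µM conjugate. Normalised bands at least twice as intense as with mock-conjugated cysteine-free protein in the same mixture count as strong. These should be assigned to a specific contact only if mutating the proposed RNA site removes them.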